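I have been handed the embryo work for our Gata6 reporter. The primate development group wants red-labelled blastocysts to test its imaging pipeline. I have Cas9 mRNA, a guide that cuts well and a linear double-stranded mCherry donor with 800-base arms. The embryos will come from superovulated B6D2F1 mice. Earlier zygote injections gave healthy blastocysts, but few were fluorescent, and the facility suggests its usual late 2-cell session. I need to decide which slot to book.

Is there any reason to distrust the later slot? There would be with cynomolgus embryos. In those, knock-in works best in the zygote and falls off after cleavage, even as the embryo approaches genome activation. Borrowing a mouse timetable for them would probably cost me positives.

But although a primate group wants the images, these embryos come from mice, where the late 2-cell advantage holds. That stage combines a long G2 phase with open chromatin, which probably helps, and I can expect roughly double the zygote knock-in rate. The facility's suggestion is right.

I will book the session for 45–48 hours after hCG and inject both blastomeres with Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. Transient Polq knockdown with CasRx fits the same session and can raise the yield further, although some loci gain little. I will count red blastocysts per injected embryo, so that losses show up, and sequence both junctions to confirm that the label sits in Gata6.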